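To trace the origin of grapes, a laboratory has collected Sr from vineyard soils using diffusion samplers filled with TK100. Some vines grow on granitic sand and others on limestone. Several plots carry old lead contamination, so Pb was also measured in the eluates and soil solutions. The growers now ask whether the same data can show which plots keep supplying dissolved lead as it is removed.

A quick ranking would credit the soils with Pb that the sampler itself may have freed. The reason follows from the mass balance.

Diffusion across thickness Δg and area A for time t delivers M = DAtc/Δg, where D is the diffusion coefficient and c is the mean concentration at the window. Elution gives M = ce(Vlayer + Veluate)/fe, with eluate concentration ce and recovery fe. Hence c = MΔg/(DAt), and R = c/csolution measures replenishment, provided that the sampler merely withdraws metal.

TK100 trades protons for cations, however, and acid desorbs Pb. Thus c can rise while the separately measured csolution stays unchanged. Expect inflation of very roughly threefold, even on limestone, and up to about tenfold in poorly buffered soil. With that multiplier unknown, each existing R is only an upper bound.

Deploy Chelex alongside TK100 under matching conditions and rank the plots by Chelex R. Acidification is the likely but unproven explanation, which you can test through window pH, bulk pH and acid buffering. Continue using TK100 for Sr isotope provenance, without inferring Sr concentrations in the grapes.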